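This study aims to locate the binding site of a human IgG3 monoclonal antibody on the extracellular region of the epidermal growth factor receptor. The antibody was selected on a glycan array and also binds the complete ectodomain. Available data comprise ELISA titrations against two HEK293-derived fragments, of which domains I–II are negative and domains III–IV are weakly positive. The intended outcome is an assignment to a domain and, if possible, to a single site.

All four domains will be tested individually, including I and II, alongside both fragments and the ectodomain. Subdividing only the positive fragment could discard the answer, because a domain can bind strongly when its parent from the same host does not. How often this happens is unknown. The antibody will remain IgG3, and each domain will have two control antibodies where available.

Glycan dependence will be assessed using untreated, mock-incubated, PNGase F-treated and denatured, reduced antigen. Weaker binding to antigen from GnTI-deficient cells, with its lower mass verified, will indicate a need for processed glycans.

Every N-linked site in each positive domain will be removed separately, whatever its glycan class. The endpoint will be mutant titration area divided by wild-type area. Decreases will nominate contacts, whose glycans will be checked by site-specific mass spectrometry.

Because fragments can offer glycans that the whole protein does not need for binding, candidates will be retested as single and combined ectodomain knockouts, alongside a domain deletion. Without confirmation there, we will report only isolated-domain binding and a probable glycan contact.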